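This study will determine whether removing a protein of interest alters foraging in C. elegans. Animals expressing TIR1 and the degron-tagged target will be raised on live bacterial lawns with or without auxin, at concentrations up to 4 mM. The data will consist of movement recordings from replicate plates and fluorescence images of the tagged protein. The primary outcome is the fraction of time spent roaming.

Auxin preparation will be analyzed as a factor. A simple treated-versus-untreated contrast would combine protein loss with changes in solvent and food.

1. We will first pilot roaming on both natural auxin (IAA) and potassium naphthaleneacetate (K-NAA), using tagged and untagged animals and each solvent control. This step has priority because the compounds can yield different phenotypes, with neither consistently preferable.

2. Ethanol-dissolved NAA will not be accepted as a substitute for K-NAA. Near 4 mM it, like IAA, is expected to support less bacterial growth than the aqueous salt.

3. K-NAA will be dissolved in water at 250 mM, kept at 4°C and added to agar at about 50°C, with plain plates as its control. IAA controls will contain an ethanol percentage equal to that of the stock multiplied by the ratio of final to stock auxin concentration.

4. Dosing will begin at 1 mM, with imaging at 0, 30, 60 and 120 minutes, and will rise only for insufficient depletion. The fraction remaining will be background-subtracted fluorescence in the relevant cells divided by the untreated mean. Whole-animal values will be avoided because gut autofluorescence can hide loss. Untreated animals with and without TIR1 will reveal any auxin-independent degradation.

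5. Before worms are added, identically seeded lawns will be compared on plain, solvent-only, auxin and K-NAA-plus-ethanol plates. Support for the lawn difference is only qualitative, and its cause is unsettled. If lawns differ, all groups will receive equal amounts of concentrated bacteria.

6. For each auxin separately, we will calculate the change in roaming from its solvent control in tagged animals and subtract the corresponding change in untagged animals.

7. A small or null effect will be accepted only after both auxins have been tested and depletion verified. If they disagree, both estimates will be reported without pooling.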